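Bacteria loaded with radioactive zinc are given ordinary zinc so that the label's exit can be followed. A dose near the growth-inhibiting level floods the cells and can slow that exit, perhaps by inhibiting them or by diluting the tracer inside. Testing several doses exposes the problem.

Similarly, fluorescent actin reporters used to film migrating fat cells in fly pupae can change their speed. One slows them, probably by stabilising actin, and another shifts speed for unknown reasons despite normal images. Animals without the reporter provide the check.

In each case an ingredient of the assay acts on the living process, and only varying that ingredient reveals it.

**Worked case**

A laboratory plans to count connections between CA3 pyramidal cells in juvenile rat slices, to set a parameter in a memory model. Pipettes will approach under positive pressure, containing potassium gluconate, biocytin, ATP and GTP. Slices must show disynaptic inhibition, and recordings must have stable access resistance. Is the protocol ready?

Escaping internal corresponds to the added zinc or the reporter, and excitatory transmission to export or migration. Healthy inhibition is no more protective than a normal image, since it can persist while direct excitation is hidden. The model could receive a value several times too low.

Whole-cell recording can mask these connections, possibly because ATP and GTP spill before recording begins. Standard patching can detect 1% or less where nucleotide-free patching or voltage imaging detects 4–5%. Because that size is uncertain, the protocol needs its own comparison. Interleave standard and ATP/GTP-free internals in separate, matched slices, with roughly 500 directions each, and monitor rundown. Meanwhile, model with 0.05 per ordered pair as a probable underestimate, testing 0.01 to 0.15.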